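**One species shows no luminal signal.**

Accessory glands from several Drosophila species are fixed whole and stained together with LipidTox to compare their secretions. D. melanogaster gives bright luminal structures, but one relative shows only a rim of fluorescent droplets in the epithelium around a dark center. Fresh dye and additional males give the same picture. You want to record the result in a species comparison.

The signal stops at the epithelium, so nothing shows that dye entered the lumen. A fixed wall can block entry in just one species, and neither fresh dye nor extra males tests for that. Record the species as unknown until you have done the following.

1. Puncture fixed glands and restain for an hour in LipidTox at 1:50 in PBS. This is the essential test. Do not substitute detergent, which can remove lipid.
2. Treat D. melanogaster likewise to confirm that handling preserves the structures. Check for retained secretion in transmitted light, and image close to the puncture.
3. Look for globules by differential interference contrast (DIC), in living glands if possible. Their appearance alone does not establish lipid.
4. Stain other opened glands for an hour with LysoTracker Deep Red at 1:100.

Change the record to present if LipidTox now labels luminal structures. Change it to absent, meaning no detectable neutral lipid structures, only if both dyes and DIC reveal none. Leave it unknown if they disagree, and report each result.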